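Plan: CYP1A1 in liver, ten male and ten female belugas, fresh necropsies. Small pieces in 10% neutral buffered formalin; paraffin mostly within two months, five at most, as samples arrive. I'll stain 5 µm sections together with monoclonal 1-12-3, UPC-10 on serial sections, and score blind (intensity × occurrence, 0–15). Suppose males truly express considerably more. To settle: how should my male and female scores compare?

Formalin preserves tissue by cross-linking proteins. Monoclonal 1-12-3 recognizes a single CYP1A epitope, and the stain reports how much of that epitope is accessible and in how many cells. More CYP1A1 should therefore raise intensity, occurrence or both. UPC-10 on the adjacent section shows how much colour comes from nonspecific antibody binding.

Cross-linking continues during storage, so could the longer-fixed livers stain weakly enough to distort the comparison? To hide a considerable male excess, the masking would have to be substantial and fall mainly on males, or be so severe that nearly everything went blank. Here the pieces are small, the fixative is buffered, and most are embedded within two months. The few held for up to five months are determined by when samples arrive, and nothing in the plan links that to sex. Any loss in those few should add some scatter within the groups, which is unlikely to erase a large difference with ten animals in each. Staining everything together and scoring blind keeps run and observer effects shared as well.

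Males should score clearly higher than females, with stronger staining, more positive hepatocytes or both, and with the UPC-10 sections essentially blank. Some individuals may overlap. I'll compare the groups with a Mann–Whitney test and report medians and ranges. Because the 0–15 scale is semiquantitative, I'll describe the result as higher male expression without converting the scores into a fold difference in protein.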